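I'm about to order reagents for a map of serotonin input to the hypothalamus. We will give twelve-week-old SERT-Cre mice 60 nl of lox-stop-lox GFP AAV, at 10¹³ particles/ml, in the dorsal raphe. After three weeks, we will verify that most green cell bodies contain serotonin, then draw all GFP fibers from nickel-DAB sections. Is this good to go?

Drawing every fiber assumes that an inactivated construct gives no output, even at a high dose with sensitive detection. Inactivation is often partial, and those conditions bring out what survives. A mutant light sensor widely used as an unresponsive control, for example, can still flip a bacterial gene switch after hours of illumination.

Your stop cassette will enter many non-serotonergic neurons, some will make GFP without Cre, and nickel-DAB will reveal even faint axons. Expect around 1–10% of labeled ascending axons to be non-serotonergic. If they gather in one nucleus, you could draw an input that doesn't exist.

So the plan needs one addition, because good cell bodies don't vouch for distant fibers. Order antibodies to stain an adjacent series for GFP (1:1,000), SERT (1:5,000) and serotonin (1:5,000). Examine every candidate field confocally, and draw it only if SERT or serotonin continues along the GFP axons through the stack. Record GFP-only fibers as unconfirmed, since real serotonin axons sometimes stain weakly.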